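If you studied the bacteria that colonize squid, you'd assume that giving each strain the same fluorescent sensor made for a fair comparison. But the best clump-former can turn into a poor one when it carries that sensor, possibly from the burden of making it. You could rank your strains backwards.

If you studied chilled plants in bright light, you'd think nothing of a few extra flashes to read their photosynthesis. Yet there are early indications that flashing more than hourly inhibits them, for reasons still uncertain. In each field, the act of looking delivers a dose, and the organism responds.

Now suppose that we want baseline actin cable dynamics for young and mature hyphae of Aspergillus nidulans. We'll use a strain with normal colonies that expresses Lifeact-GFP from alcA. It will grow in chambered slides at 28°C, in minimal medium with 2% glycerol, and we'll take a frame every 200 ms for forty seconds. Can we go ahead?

Ask what dose our looking delivers. Lifeact is our sensor, clinging to actin at both ages, and the carbon source sets the exposure, just as the flash schedule does. If that exposure is too high, we'll describe the label's effect and call it fungal development.

And here we know that it is too high. Glycerol only lifts repression of alcA, yet the resulting Lifeact stabilizes cables and cuts their elongation to about a sixth, with colonies looking fine. So change the medium first. Use 2% threonine with 0.01% glucose, for growth and imaging alike. Adding an inducer sounds backwards, but with that trace of repressor you get less Lifeact than on glycerol, and visible cables that behave much more normally. Because older cultures may have consumed more glucose, try a few concentrations near 0.01% at each age, and take the dimmest that lets you follow a cable.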